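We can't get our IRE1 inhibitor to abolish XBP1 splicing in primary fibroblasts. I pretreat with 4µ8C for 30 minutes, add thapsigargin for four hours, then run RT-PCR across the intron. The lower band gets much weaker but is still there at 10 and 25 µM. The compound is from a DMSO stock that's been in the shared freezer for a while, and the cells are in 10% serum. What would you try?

I'd first try fresh 4µ8C at a higher dose, kept on the cells throughout the thapsigargin treatment. The weaker band shows that it's working, so you're probably just short of full inhibition. These are the causes I'd consider, in order.

1. There is too little active compound. 4µ8C is a reactive aldehyde, and an old, repeatedly opened stock may have lost potency. Dissolve new powder in dry DMSO, freeze single-use aliquots protected from light, and try 25, 50 and 100 µM with a one-hour pretreatment. Inhibition reverses on washout, so include it in any medium change. Use the lowest effective dose, as off-target effects increase at the top end.
2. Serum is binding some of it. Try 2% serum during treatment, with matched controls because serum withdrawal can itself stress cells.
3. The PCR is exaggerating a small remainder. A plateaued reaction makes traces look substantial, so drop to about 25 to 28 cycles or use qPCR specific for spliced XBP1. Some spliced message may also predate the inhibitor, which a two-hour pretreatment should reduce.
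4. The stress is stronger than you need. If you're using 1 µM thapsigargin, try 100 to 300 nM.

One plate should sort this out. Compare old and fresh stock at 25 µM, fresh at 50 µM, and fresh at 25 µM in low serum, all with thapsigargin. Include vehicle, inhibitor alone and thapsigargin alone, with DMSO matched. If the remaining band is no stronger than in unstressed cells, you've already blocked the induced splicing.

For a clearer gel, use 3% agarose and digest with PstI, which cuts only the unspliced product. Heteroduplexes resist cutting, so score the band at the true spliced size.

If fresh compound still falls short, switch to the RNase inhibitor MKC8866 at about 10 µM or the kinase-site inhibitor KIRA8 at about 1 µM. IRE1 knockdown is a useful independent check, though it usually leaves some splicing too.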